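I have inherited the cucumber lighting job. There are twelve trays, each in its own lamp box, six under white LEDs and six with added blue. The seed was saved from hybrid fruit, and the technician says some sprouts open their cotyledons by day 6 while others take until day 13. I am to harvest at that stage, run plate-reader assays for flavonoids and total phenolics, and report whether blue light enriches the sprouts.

I should collect early and late sprouts as separate samples from every tray and make cohort a factor. Looking equally developed does not make them chemically alike. A week's lag could matter more than my lamps, and one group might respond while the other barely moves. If light alters how quickly cotyledons open, a blended sample would also reflect changed proportions.

I'll germinate about 200 seeds to set two windows, then pick daily into them. Each cohort gets its own count, shoot and root lengths, dry weight and extract, always from the same organs. My model is light × cohort with tray random, since twenty-four extracts still represent twelve trays. I'll report the light effect within each cohort beside its share of dry mass.

The plate reader could falsely reassure me, because compounds moving in opposite directions cancel in totals. I know of only slim evidence, from melon under salt, so I'll check some paired extracts by HPLC before calling these cohorts alike. Any difference could reflect germination speed, time under the lamps or genotype, and I won't be able to say which.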